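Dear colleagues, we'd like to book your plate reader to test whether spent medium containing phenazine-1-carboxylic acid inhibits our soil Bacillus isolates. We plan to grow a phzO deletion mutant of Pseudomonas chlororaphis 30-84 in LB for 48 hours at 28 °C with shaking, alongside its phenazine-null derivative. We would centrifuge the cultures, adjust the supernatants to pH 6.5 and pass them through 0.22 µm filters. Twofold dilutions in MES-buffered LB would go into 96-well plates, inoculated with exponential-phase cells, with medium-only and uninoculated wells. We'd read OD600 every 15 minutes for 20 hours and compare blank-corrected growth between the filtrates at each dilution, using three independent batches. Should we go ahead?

The first question is whether enough active compound reaches the cells. Deleting phzO stops conversion to the hydroxylated phenazines, so phenazine-1-carboxylic acid should accumulate, at a rough guess to tens or hundreds of micrograms per millilitre. With a pKa near 4.2, only about 0.5% is in the neutral, readily permeant form at pH 6.5. Potency will probably be lower than in acidic medium, but ionisation also keeps the compound dissolved during filtration. Some may adsorb to the membrane, although a small filter should remove little from many millilitres at these concentrations.

Nutrient depletion and alkalinity could both imitate inhibition, since 48 hours of growth consumes much of the usable carbon in LB and releases ammonia. However, the supernatants are adjusted to the same pH, and even the first twofold dilution supplies half-strength fresh, buffered LB, enough for many doublings. The phenazine-null filtrate should carry broadly similar depletion and other secreted products, so comparing filtrates at each dilution largely accounts for these effects. Any pH drift from Bacillus growth should matter mainly at high density, after differences in lag and early growth rate have been recorded.

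Optical interference is also unlikely. The compound absorbs mainly near 370 nm and negligibly at 600 nm, and the uninoculated wells allow background correction. Bacillus may form pellicles or exceed the reader's linear range late in the run, but with doubling times of roughly 30 to 60 minutes, readings every 15 minutes should capture the informative phase first.

None of these risks looks large enough to justify a change, and I am fairly confident that you can go ahead as planned. Greater inhibition by the producer's filtrate would support a phenazine-dependent effect of the spent medium, while no difference would apply only to these concentrations at this pH.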